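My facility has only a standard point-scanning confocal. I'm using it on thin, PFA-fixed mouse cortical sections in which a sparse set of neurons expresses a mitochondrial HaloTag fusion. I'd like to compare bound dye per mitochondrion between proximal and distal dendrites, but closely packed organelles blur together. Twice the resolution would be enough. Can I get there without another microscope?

Take gel-embedded sections directly into pure water, with no SDS, heat denaturation or protease beforehand. Three washes lasting an hour apiece should enlarge them about twofold. Routine softening would risk washing away the fusion protein, which is your dye's only link to the gel, while expanding in PBS would deliver less separation than you need.

This behavior probably depends on light anchoring, little acrylate and intact tissue together, so prepare the gels exactly as follows. Use 0.033 mg/ml acryloyl-X in PBS for 60 minutes. Follow with 30 minutes of shaking on ice in 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of TEMED and APS, and 20 µg/ml 4-hydroxy-TEMPO, all in PBS. Cure in a chamber for 60 minutes at 37°C and trim.

Success in water has been uneven across labs, and your target needs its own check. Image one section before and after to assess scale, cracking and summed signal above background. Validate nanoscale isotropy separately if you also measure mitochondrial shape.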